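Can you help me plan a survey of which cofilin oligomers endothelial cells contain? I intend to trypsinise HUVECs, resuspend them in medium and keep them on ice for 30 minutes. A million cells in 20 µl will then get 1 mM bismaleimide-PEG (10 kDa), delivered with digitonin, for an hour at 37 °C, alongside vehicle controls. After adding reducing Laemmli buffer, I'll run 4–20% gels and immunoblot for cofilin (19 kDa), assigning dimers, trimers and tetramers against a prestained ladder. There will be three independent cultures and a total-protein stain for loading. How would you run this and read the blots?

I would change the cross-linker before running this, because with 10 kDa bismaleimide-PEG you cannot assign oligomers from band positions. Use a short, membrane-permeant reagent such as BMOE or BMH, which adds only about 0.2–0.3 kDa and needs no digitonin.

Human cofilin has four cysteines, and each accessible one can take a PEG chain without joining another protein. A single cofilin carrying one to four chains has a nominal mass of 29, 39, 49 or 59 kDa. Those overlap an unmodified dimer at 38 kDa, a singly bridged dimer at 48 kDa and an unmodified trimer at 57 kDa. PEG also makes proteins run considerably more slowly than its mass predicts, so modified monomers could reach the tetramer region. At 1 mM, the reagent is in large excess over cofilin, making such one-ended attachment likely. Its long, flexible spacer can also join molecules that were merely nearby.

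You could therefore get a convincing ladder from entirely monomeric cofilin. Reducing buffer will not remove the thioether-linked PEG, vehicle lanes will lack the ladder under either explanation, and three cultures will simply reproduce it.

Instead, titrate BMOE over roughly 0.1–1 mM in intact cells, including times shorter than an hour, and quench with excess DTT before lysis. Treat adherent cells if possible, since detachment and chilling remodel actin. Keep your vehicle controls, replicates and total-protein stain. Add an N-ethylmaleimide control for cysteine modification without bridging, and a sample denatured in SDS before cross-linking to reveal products that need no native complex.

Bands near 38, 57 and 76 kDa would then be candidate dimers, trimers and tetramers, especially if they appear at low doses and short times. Probe for actin too, because cofilin plus actin is about 62 kDa, and establish composition by immunoprecipitation and mass spectrometry before naming a band a homo-oligomer.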